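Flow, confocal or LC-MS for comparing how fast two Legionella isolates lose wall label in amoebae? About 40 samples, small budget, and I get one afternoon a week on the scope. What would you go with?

I'd use flow on bacteria released from the amoebae. Forty samples fit into one session, you get thousands of bacteria from each, and fixed samples can wait until the series is complete.

1. Pilot the labelling in both isolates, starting with about 1 mM alkyne-D-Ala for one or two generations. Labelling in broth before infection is cheapest, but follows only the inoculum's wall. For turnover during replication, pulse established infections.
2. Match the growth phases, spin the bacteria onto the amoebae at a multiplicity of about 5, and wash well after an hour. Two isolates, six times (try 0, 2, 4, 6, 9 and 12 hours) and three independent infections make 36 samples. Add a no-probe control for each isolate in each run.
3. Release the bacteria by several passes through a 27-gauge needle, in a safety cabinet because of aerosols. Check lysis under a microscope, fix, and click each series with one mix.
4. Gate on an independent marker so that dim bacteria still count. An antibody must recognise both isolates, and copper click chemistry can quench GFP. Add counting beads and run slowly to limit coincident events.
5. Compare background-subtracted mean fluorescence multiplied by bacterial number, relative to time zero. Otherwise, the faster grower will seem to lose wall faster simply by diluting its label. Check the histograms too, since non-growing bacteria can stay bright.

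Spend one scope afternoon on early and late samples of intact amoebae, to confirm that the bacteria are inside and the signal is in the wall.

Confocal becomes the better main method if the pilot can't separate bacteria from debris, or if you need to know where label is lost. Fixed coverslips would let you spread the work over three or four afternoons. LC-MS is worth it when you need to know which wall fragments change, but it takes far more material and money, so save it for following up a difference.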